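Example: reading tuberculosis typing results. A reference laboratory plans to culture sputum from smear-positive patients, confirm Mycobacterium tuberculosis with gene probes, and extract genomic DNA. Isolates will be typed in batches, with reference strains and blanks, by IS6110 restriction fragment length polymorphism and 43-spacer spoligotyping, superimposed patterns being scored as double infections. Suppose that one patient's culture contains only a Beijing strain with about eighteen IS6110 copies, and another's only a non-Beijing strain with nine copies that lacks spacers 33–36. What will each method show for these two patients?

The two methods read different features of the genome. IS6110 typing gives roughly one band per insertion, while spoligotyping records which spacers are present in the direct-repeat locus. Both strains have enough insertions to avoid the poor discrimination seen with about five copies or fewer.

If either patient were wrongly reported as doubly infected despite clean controls, the likeliest unseen step would be transfer into that one sample, since a blank cannot reveal contamination confined to another tube. Spoligotyping is the more vulnerable method because it uses PCR. Beijing DNA entering the second sample could supply spacers 35 and 36, while transfer in the other direction could add spacers to the Beijing pattern's long empty stretch.

However, each culture supplies abundant DNA of its own, so trace carryover would usually give faint signals at most. The IS6110 blot is unamplified and uses roughly microgram quantities, so visible extra bands would require a contaminant contributing at least several percent of the DNA. That implies a gross handling error. Widespread amplicon contamination should also appear in the blanks or reference patterns. An isolated error remains possible, but nothing here makes it the expected outcome.

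The first patient should therefore show a single IS6110 fingerprint of about eighteen bands and the classic Beijing spoligotype, with spacers 1–34 absent and 35–43 present. The second should show a different fingerprint of about nine bands and a spoligotype with a gap at 33–36, typical of the Euro-American lineage. Most other spacers should hybridise, with any further gaps depending on the strain. Similar-sized fragments may merge and slightly reduce either band count. Both methods should identify each culture as a single strain and clearly distinguish the two patients.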